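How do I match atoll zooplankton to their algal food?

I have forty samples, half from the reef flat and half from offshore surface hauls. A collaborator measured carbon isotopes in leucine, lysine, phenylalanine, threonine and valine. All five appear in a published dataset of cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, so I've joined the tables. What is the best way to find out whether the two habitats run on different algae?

Ask your collaborator for isoleucine first. Your join dropped it from the cultures, and with only your five, diatoms and prasinophytes overlap. It matters which amino acid goes missing: leave out lysine instead and all four groups still separate. Unfortunately, diatom-like reef animals versus prasinophyte-like offshore animals is just the contrast you might expect. The software will still print labels, so nothing will look broken.

Here is what I would do.

1. Go back to the original culture table and make two copies, one with all six amino acids and one with your five.

2. In each copy, subtract the row's mean from every value in that row. Treat your zooplankton identically, and never compare values centred over five with values centred over six. Remove one centred column before fitting. That loses nothing, because each row sums to zero.

3. Run linear discriminant analysis with leave-one-out validation on both copies. Read the confusion matrices pair by pair, especially diatoms against prasinophytes. Overall accuracy can conceal their merger, and first-axis loadings can mislead because isoleucine contributes mainly to the second. The overlap has only been described for one library, with no error rate, so get your own figure.

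4. If they merge, either add isoleucine to your samples and use the full model, or report "diatoms or prasinophytes". If pooling defeats your purpose, skip assignment and compare individual centred amino acids between habitats. Higher phenylalanine and lower threonine and lysine on the reef are worth testing. Leucine and valine are less consistent.

5. If you really want to know where animals fed, train on zooplankton of known habitat and add phenylalanine and lysine δ15N. Keep the carbon data, since both reef and deep feeding can raise those nitrogen values.

Finally, check how far each sample lies from the culture clusters. Cyanobacteria aren't represented, and animals relying on them will be forced into another class. Labels indicate resemblance and aren't diet percentages.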